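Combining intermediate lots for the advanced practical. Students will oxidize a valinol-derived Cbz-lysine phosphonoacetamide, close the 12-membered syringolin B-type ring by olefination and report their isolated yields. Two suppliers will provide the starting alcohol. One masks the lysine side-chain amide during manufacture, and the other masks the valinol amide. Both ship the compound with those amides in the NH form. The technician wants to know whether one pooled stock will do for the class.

1. Check what the amides will carry during closure. A retained 2,4-dimethoxybenzyl group on the lysine ε-nitrogen boosts these solution cyclizations to approximately 80–90%, while on the aldehyde's neighbouring amide it shuts down a phenylalaninol-derived analog. These lots arrive with both amides unmasked, so they are the same compound and their history cannot affect cyclization.
2. Confirm identity and purity by routine NMR and LC-MS, because pooling would spread any contaminant.
3. Combine the lots and issue equal portions, so that every student starts from identical material.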